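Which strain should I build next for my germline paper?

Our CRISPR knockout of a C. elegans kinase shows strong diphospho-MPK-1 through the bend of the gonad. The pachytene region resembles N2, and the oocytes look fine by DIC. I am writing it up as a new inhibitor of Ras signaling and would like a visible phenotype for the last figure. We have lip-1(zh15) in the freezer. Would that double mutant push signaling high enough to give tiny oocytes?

You haven't established that it is an inhibitor. A bright bend with normal oocytes also describes rskn-1 mutants, which behave genetically as though signaling were reduced: they suppress activated Ras and enhance weak mpk-1. That evidence comes from one allele, so test your own gene. Tiny oocytes in Ras mutants are linked to premature activation in early pachytene, where you see no change.

Build two doubles, one with let-60 gain of function and one with an mpk-1 hypomorph. Measure oocytes alongside N2 and the singles at 20 and 25 °C. Losing an inhibitor should worsen the small let-60 oocytes and relieve the large mpk-1 oocytes. If you get the reverse, your kinase promotes this output. Confirm with phospho-HTP-1.

Also restain, tagging each genotype with a different marker antibody before pooling on one slide. Set exposure on N2 and score early pachytene, midpachytene, bend and proximal oocytes separately.

The lip-1 double would be hard to interpret. Labs disagree about whether zh15 raises or lowers germline signaling, so that stock needs the same tests first.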